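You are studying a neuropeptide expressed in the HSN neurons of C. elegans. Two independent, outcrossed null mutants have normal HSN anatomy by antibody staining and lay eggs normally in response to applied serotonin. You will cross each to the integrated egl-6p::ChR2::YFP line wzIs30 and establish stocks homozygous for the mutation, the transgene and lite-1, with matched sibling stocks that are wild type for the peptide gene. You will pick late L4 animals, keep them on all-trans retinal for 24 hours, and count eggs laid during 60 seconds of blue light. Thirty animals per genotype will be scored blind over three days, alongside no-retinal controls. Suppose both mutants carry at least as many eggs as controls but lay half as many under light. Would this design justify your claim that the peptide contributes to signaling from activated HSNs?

Fewer eggs under light could mean that activated HSNs signal less effectively, but only if the animals have eggs to lay, muscles that respond and neurons that are equally stimulated. The egg counts settle the first requirement, and the normal serotonin response argues against a gross muscle defect. Two outcrossed alleles make an unrelated mutation unlikely, while lite-1 and the no-retinal controls address responses to blue light itself. With staged animals scored blind over three days, I am not much worried that noise or expectation produced a twofold difference.

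What do I know about the neurons in the animals I will actually illuminate? Their anatomy was checked in the mutants before the cross. The final stocks will also be homozygous for an integrated array that overexpresses a membrane protein in those very cells. Such arrays can vary in expression and can disturb neuronal development. The sibling controls account for any burden that falls equally on both genotypes, but they would not account for HSNs that tolerate the array less well without the peptide. Both null alleles would share that interaction.

Suppose half the mutant animals had HSNs that expressed little channelrhodopsin or failed to innervate the vulva. They would lay few eggs under light, halving the group mean even if the rest signaled normally. They would also retain eggs and still respond to applied serotonin, which bypasses the HSNs. Every observation would fit, and I would have mistaken a failure to stimulate or connect the neuron for a role in its signaling.

I think a signaling role is the likelier explanation, but the design leaves this alternative open, and the YFP tag makes it cheap to examine. I would hold the claim until I had imaged the final mutant and sibling stocks blind, at the assay age, scoring HSN brightness and axon morphology at the vulva. If those match, I would conclude that the peptide contributes to signaling from activated HSNs.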